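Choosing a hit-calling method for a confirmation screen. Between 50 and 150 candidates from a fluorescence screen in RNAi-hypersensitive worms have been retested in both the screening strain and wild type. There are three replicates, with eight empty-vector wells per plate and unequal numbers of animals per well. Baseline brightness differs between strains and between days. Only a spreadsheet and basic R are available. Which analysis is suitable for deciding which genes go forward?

I'd use a linear model on log well means, comparing each gene with vector on the same plate, and require both statistical support and a minimum effect. Avoid plate median or B-score normalisation, since both assume most wells are inactive.

Subtract background, average the animals in each well and take log2. Subtract the mean of that plate's vector wells for the same strain, giving one log fold change per gene, strain and replicate. This removes baseline differences. Exclude wells with fewer than about ten animals and weight the rest equally, because worms sharing a well aren't independent replicates.

Those values are good for plotting and ranking. For testing, fit lm(log_signal ~ plate + gene) to the unnormalised log well means, separately for each strain, with vector as the reference and a unique label for every plate. Keep the gene p-values two-sided and adjust them using p.adjust with method "BH".

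Advance genes with a false discovery rate below 10%, the same direction in all three replicates within a strain and a worthwhile change, perhaps 1.3-fold. Those passing in the same direction in both strains go first, but keep strong hits confined to the sensitised strain, since wild-type knockdown is often weaker.

A few hits may reverse in wild type, possibly because knockdown differs in depth or in the tissues reached. Plot one strain's effects against the other's with both zero axes marked, and flag genes whose confidence intervals (from confint) lie on opposite sides of zero. Keep these as a separate class, check their images for sick or delayed worms and retest them.

If you prefer the spreadsheet, requiring two of three replicates beyond three vector standard deviations is reasonable, though it gives no false discovery estimate.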